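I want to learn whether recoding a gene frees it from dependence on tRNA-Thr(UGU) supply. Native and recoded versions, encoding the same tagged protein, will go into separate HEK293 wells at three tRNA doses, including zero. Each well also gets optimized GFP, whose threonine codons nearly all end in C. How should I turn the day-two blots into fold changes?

Differences in antibody recognition need not worry you, since the proteins are identical. The harder matter is that your handiest yardstick depends on the process under study. Dividing by something that behaves differently than assumed writes its behaviour into the answer. In RNA sequencing, for example, scaling by total reads makes a gene whose counts stay flat appear to fall as libraries grow.

Scaling by GFP would similarly tilt both your curves downward. A recoded gene rising in step with GFP would look fully independent of the tRNA.

And GFP does rise: this tRNA is scarce in HEK293 cells, and adding it boosts even that optimized reporter, whatever conventional decoding predicts. Treat all three constructs as potentially responsive. Divide every band by its lane's total protein, then by the same quantity at zero dose. Average independent transfections, and compare the sizes of the native and recoded responses, with GFP's plotted beside them.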